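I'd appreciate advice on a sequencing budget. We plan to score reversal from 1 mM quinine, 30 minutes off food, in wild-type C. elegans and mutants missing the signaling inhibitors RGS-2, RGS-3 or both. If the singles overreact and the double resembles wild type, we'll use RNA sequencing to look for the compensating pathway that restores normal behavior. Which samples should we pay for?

Your 30-minute wait falls before the double mutant becomes as hypersensitive as the singles, which takes about 45 minutes. You could spend the budget explaining a restoration that is only a delay. With 10 mM quinine, the singles likewise go from poor avoidance at 10 minutes to normal by 30, while the double needs about 60.

Before ordering anything, assay all three mutants beside wild type at 1 and 10 mM after 10, 30, 45 and 60 minutes without food. Then choose your sequencing question and samples from those results.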